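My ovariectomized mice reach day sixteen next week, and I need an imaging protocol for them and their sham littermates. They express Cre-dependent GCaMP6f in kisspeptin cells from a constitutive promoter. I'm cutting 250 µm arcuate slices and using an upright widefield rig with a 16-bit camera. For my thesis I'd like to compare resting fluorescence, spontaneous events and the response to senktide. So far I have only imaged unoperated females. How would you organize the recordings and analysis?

Plan for the ovariectomized slices to be several times brighter than those you know. This can happen without noticeably more indicator protein or more frequent events, whatever the constitutive promoter might suggest. Their senktide responses also tend to be stronger, so your usual settings could flatten the peaks. Simply dimming everything could make sham events undetectable.

1. Most importantly, rehearse with both groups, using the highest senktide concentration you intend to apply. Look for pixels stuck at the ceiling and for events lost in noise.
2. Choose one setting that saturates neither group at rest, and capture every slice with it first. Use background-subtracted, event-free frames for your resting comparison, treating cells as nested within slices and mice.
3. For the movies, change illumination if no shared setting works, but keep gain and exposure the same. Aim for matching baseline histograms with the 90th percentile initially below about 30% of range, or roughly 19,700 counts if your camera uses all 16 bits. Shams may need almost full power and ovariectomized slices only a small fraction of it.
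4. Note each setting and take a power meter reading at the objective. The matched movies will look alike, but (fluorescence − camera offset)/(power × exposure) approximately recovers the difference.
5. Calculate ΔF/F0 = (F − F0)/F0 from each cell's resting fluorescence, F0, and scale its detection threshold to its own noise. Be careful with amplitudes, since an elevated F0 makes an equal absolute rise appear smaller.
6. Before pooling data, make sure that no cell saturates at its peak and that the groups have comparable adjusted baselines and bleaching.

Only one laboratory's work supports this expectation, so rely on your pilot for the actual ratio. In your thesis, describe any difference as one of fluorescence. Attributing it to expression would take a protein measurement, and attributing it to resting calcium would take calibrated ratiometric or lifetime imaging.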